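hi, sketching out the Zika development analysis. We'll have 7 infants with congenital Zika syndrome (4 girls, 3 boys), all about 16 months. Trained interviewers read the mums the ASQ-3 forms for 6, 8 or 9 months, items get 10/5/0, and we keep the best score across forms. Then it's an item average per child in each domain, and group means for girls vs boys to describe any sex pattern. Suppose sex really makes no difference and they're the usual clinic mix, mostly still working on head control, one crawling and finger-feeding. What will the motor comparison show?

It helps to put rough numbers on the children you describe. These forms ask about skills such as rolling, sitting, supported standing and picking things up. Infants still working on head control will get mostly zeros, averaging perhaps 0 to 2 per item. The child who crawls and finger-feeds will probably score about 8 to 10 in both motor domains, especially as you keep the best score across forms. You therefore have six children near the floor and one near the ceiling.

That one child has to be in one of the sex groups. Suppose the other six average 1 and the crawler scores 9. If the crawler is a girl, the girls average 3 against the boys' 1. If the crawler is a boy, the boys average about 3.7 against the girls' 1. By comparison, one answer moving from "not yet" to "sometimes" on a six-item domain shifts a group mean by only 0.2 to 0.3. Cancelling the crawler's contribution would take roughly ten such shifts, which children at the floor are unlikely to supply. The floor also hides real differences among those six, because most items are beyond all of them.

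Your means will most likely show an apparent motor advantage of roughly 2 to 3 points, possibly severalfold, for whichever sex the crawler happens to be, even though sex has no effect. It will probably appear in both gross and fine motor scores, which looks like corroboration but is the same child counted twice. I'd plot all seven children individually, labelled by sex, give medians and ranges, and show the means with and without the crawler, when the gap should largely vanish. Describe it as six infants with profound motor delay and one much less affected, with no basis for inferring a sex pattern.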